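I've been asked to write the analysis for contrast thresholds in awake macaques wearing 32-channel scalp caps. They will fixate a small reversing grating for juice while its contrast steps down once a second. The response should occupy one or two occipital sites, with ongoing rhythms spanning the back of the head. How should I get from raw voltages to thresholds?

What I want covers less territory than what obscures it. Whenever that's so, adjacent sensors carry nearly the same background but unequal signal, and their difference loses proportionally more background. If I defaulted to a whole-head average, much of the posterior rhythm would survive and licking artifacts could enter. Faint steps would drown, making the animals look less sensitive.

For human grating responses concentrated at Oz, a small occipital reference that includes Oz can improve z-scores and contrast threshold reliability despite shrinking the amplitude. In macaques that's only a suspicion, especially with neck muscles so close.

So I'll repair bad channels, confirm a compact peak on an average-referenced map, and subtract the mean of the peak electrode and its four neighbours. I'll run the whole-head version alongside, and adopt the cluster if it gives higher z-scores, fewer failed estimates and closer agreement between repeated sweeps.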